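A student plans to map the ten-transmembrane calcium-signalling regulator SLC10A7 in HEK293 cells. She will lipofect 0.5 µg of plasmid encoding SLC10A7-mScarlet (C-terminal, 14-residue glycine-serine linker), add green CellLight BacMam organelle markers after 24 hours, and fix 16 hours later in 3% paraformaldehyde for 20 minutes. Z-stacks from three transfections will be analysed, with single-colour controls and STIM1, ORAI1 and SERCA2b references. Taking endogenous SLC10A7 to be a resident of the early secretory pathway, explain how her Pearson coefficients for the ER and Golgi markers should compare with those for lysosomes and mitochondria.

Pearson's coefficient measures how closely two intensities rise and fall together across voxels. A protein of the early secretory pathway should therefore track the ER network and the perinuclear Golgi, provided that the fusion behaves like the endogenous protein.

One concern is that mScarlet, at roughly 26 kDa, could disturb folding or mask a sorting signal. To reverse the comparison, it would have to divert much of the protein out of both ER and Golgi. That is unlikely with a monomeric tag on a flexible 14-residue linker. Insertion into the ER is directed by transmembrane segments made before the tag, so mitochondrial targeting is implausible. Mild misfolding or overexpression would mainly increase ER retention, shifting the balance between ER and Golgi. Some red fluorescence may survive in lysosomes after turnover, but at about 40 hours, with synthesis continuing, it should be a minor pool.

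A second concern is optical overlap in compact HEK293 cells, where mitochondria touch the ER and lysosomes cluster near the Golgi. This can give modest positive coefficients without true residence. Their shapes remain distinct enough in Z-stacks that it should not erase the difference, particularly when analysis is confined to individual cells expressing both labels. The single-colour controls cover bleed-through.

The ER and Golgi coefficients should thus be clearly higher than those for lysosomes and mitochondria, which should be low but need not be zero. Whether ER or Golgi ranks first depends on how the protein partitions at that expression level, and neither need approach one, because each marker accounts for only part of the signal. Substantial correlation with SERCA2b and resting STIM1, and weaker correlation with surface ORAI1, would support an ER pool without demonstrating physical interaction.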